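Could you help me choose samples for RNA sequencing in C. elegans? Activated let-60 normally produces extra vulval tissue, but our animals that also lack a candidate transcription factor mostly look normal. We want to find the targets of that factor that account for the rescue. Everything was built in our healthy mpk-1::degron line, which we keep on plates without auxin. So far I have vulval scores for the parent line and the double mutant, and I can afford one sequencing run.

An uninduced degron can remove most of a protein, sparing normal animals yet suppressing a mutant. Since MPK-1 acts downstream of LET-60, you could be sequencing a rescue caused by your shared tag.

Before collecting RNA, blot stage-matched tagged and untagged worms with an antibody recognizing MPK-1 itself. Score the let-60 single mutant and the double mutant in both backgrounds. If the knockout rescues without the tag, sequence that untagged pair. If the tag suffices, or both changes are required, redesign the run to include tag status as a factor.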